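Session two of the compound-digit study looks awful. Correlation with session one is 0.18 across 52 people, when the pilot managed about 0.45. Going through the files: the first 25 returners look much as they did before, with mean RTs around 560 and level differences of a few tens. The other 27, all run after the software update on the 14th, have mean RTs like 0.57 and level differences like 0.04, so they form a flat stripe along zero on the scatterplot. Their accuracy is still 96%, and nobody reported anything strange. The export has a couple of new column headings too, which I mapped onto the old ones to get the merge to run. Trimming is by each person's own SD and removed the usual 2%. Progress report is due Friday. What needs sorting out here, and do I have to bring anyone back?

The update almost certainly switched the RT export from milliseconds to seconds, and you shouldn't need to bring anyone back. A mean of 0.57 is 570 ms and a difference of 0.04 is 40 ms, both in line with your first 25 people. Mixing the units squashes half the sample towards zero, which produces the stripe and drags down the correlation. Accuracy and trimming by each person's SD don't depend on units, so both looked normal.

Open one raw file from each side of the 14th to confirm. Check that the new trial RTs have at least three decimal places and that the columns you mapped mean the same thing, particularly that RT still runs from stimulus onset and that global and local are coded the same way. Then multiply the 27 people's trial RTs by 1,000 in your import script, leaving the raw files untouched, and rerun everything. Add a check that stops the script if anyone's median RT falls outside about 200 to 2,000 ms.

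Redraw the scatterplot with the batches in different colours, and compare their means, SDs and correlations. The stripe should open into a cloud overlapping the others. Don't expect exactly 0.45, since with 52 people a true correlation of that size could give anything from about 0.2 to 0.65. If the later batch slopes clearly the wrong way, look for swapped level labels, and if it shows no relationship, check the ID matching, bearing in mind that estimates from 27 people are noisy.

For Friday, report the corrected correlation with its confidence interval, and note that RTs for 27 participants were converted from seconds after a software update.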